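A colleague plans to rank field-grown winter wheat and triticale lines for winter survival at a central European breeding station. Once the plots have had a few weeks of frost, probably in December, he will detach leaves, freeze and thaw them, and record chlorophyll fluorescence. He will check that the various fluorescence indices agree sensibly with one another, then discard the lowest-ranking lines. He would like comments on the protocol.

The main change is to move the collection to mid or late February. December and January leaves mostly predict survival weakly or not at all, even after substantial frost, so his schedule risks losing hardy lines while retaining tender ones. Whether the photosynthetic membranes are still acclimating earlier on, or the test freeze hurts early leaves too little to distinguish lines, the late-winter advantage recurs from year to year in this climate. Leaves hardened in a chamber above freezing would not be a safe shortcut, as they may not reflect survival either.

He should proceed as follows.

1. Collect ten visibly undamaged leaves per line from the field and bag them with ice.
2. Cool them in darkness from 0 to −18 °C at 1.5 °C per hour, and hold for four hours.
3. Rewarm them at the same rate to 2 °C.
4. Dark-adapt them for 30 minutes at room temperature, then record the fast fluorescence rise (OJIP).
5. Rank line means for trapping (TRo/CS), electron transport (ETo/CS) and active reaction center density (RC/CSo and RC/CSm). These usually beat Fv/Fm by only a little, so the choice of index matters less than the date.

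He should also drop the proposed quality check. In late winter those four indices correlate negatively with dissipation (DIo/CS) across lines, while earlier samples give positive or mixed signs. Yet that pattern does not consistently pick out the runs that predict best, and neither does a positive correlation with ETo/RC. Neither is sufficient grounds for accepting or rejecting a run.

Even with the right timing, he should expect correlations with survival of about 0.4 to 0.8, so closely ranked lines may well be in the wrong order. I recommend approving the screen for February, discarding the clearly poor lines and carrying the borderline ones forward.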